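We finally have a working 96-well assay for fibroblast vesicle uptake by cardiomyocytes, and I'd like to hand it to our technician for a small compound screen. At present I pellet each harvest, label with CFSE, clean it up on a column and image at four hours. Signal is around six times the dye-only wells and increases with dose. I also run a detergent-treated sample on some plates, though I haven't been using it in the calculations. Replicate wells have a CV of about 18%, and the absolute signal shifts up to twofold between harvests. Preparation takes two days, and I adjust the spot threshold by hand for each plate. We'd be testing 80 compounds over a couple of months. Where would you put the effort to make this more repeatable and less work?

I'd put the effort into one pooled, labeled batch for the whole screen, which removes both the harvest variation and the repeated two-day preparation. Make about 50% extra and store single-plate aliquots at -80 °C in low-binding tubes, in PBS with 25 mM trehalose and 0.2% albumin added after cleanup. Compare a thawed aliquot with fresh material first. If labeled vesicles freeze poorly, bank them unlabeled.

Before scaling up, look at your detergent wells. If they fall close to dye-only, carry on. If they stay bright, either vesicles survived the treatment or you may be screening uptake of labeled protein aggregates. Try a longer lysis in a larger volume and, if the signal persists, density gradient purification before pooling. Keep dye-only as your blank, since subtracting bright detergent wells could remove real uptake.

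Next, replace the manual threshold with a fixed CellProfiler pipeline, tested on your existing plates. Measure background-subtracted spot intensity per cell at a dose in the linear range, and normalize to each plate's vehicle and dye-only wells. Include an uptake inhibitor and cell counts to flag toxicity.

Your numbers suggest a Z' of only about 0.25, assuming similar CVs in both controls, so run triplicates on separate plates and image more fields. Using only inner wells, that is six plates with controls, which could fit into a few weeks. Have the technician run a control plate first, then confirm hits by dose response on an independent harvest, checking for compound fluorescence and pH effects on CFSE.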